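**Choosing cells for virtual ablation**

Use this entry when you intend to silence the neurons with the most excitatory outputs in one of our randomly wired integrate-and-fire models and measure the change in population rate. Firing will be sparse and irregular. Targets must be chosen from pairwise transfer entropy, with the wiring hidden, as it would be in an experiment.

The customary choice is the cells with the most high scores. But anticorrelated, mostly unconnected pairs score highly too, so an apparent hub may have few real outputs.

1. Settle the lag, because excitation can look negative at the wrong one. Where delays vary and timing is precise, examine 1 ms cross-correlograms and try signing at each peak, checking the pipeline on comparable models with visible wiring.
2. Tabulate binary source states against lagged target states, and keep pairs only when n11·n00 exceeds n10·n01. Expect the largest benefit here, since this clears the misleading pairs from the top.
3. Raise the retained scores to the power that makes them least skewed. Regress them on the source's mean outgoing score times the target's mean incoming score, omitting the pair. This discounts cells that score highly with everyone.
4. Divide residuals by sqrt(max(v, median v)), where v multiplies the standard deviations of the source's outgoing and target's incoming residuals. This evens out their spread, a minor refinement here.
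5. Threshold the result and silence the cells with the most surviving outputs.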